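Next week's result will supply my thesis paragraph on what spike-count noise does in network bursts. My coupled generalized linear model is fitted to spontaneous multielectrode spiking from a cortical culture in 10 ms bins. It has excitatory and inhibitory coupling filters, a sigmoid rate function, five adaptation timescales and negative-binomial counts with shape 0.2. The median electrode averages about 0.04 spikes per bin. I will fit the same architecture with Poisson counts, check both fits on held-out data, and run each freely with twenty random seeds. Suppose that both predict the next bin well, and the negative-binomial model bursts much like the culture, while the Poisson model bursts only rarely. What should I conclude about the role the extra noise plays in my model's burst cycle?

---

It is tempting to say that extra noise kicks the quiet network into bursts. But how much extra is there during quiet periods? With shape 0.2, the variance divided by the mean is one plus five times the mean. At 0.04 spikes per bin that is 1.2, against one for Poisson, and since the average includes bursts, the quiet value is lower still. Multiple-spike bins become more common but remain rare. The two distributions are closest just where ignition has to begin.

What happens as those spikes feed through the coupling filters and rates climb? At a mean of one, the variance is six times Poisson, and the chance of an empty bin is about 70%, against 37%. Drive now arrives as occasional clumps among many blanks. A clump can help recruitment, but the sigmoid caps its benefit while it still feeds adaptation, and blanks withdraw excitation. The extra noise could thus abort growing bursts and help end established ones.

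Is noise the only thing that changes between models? No, because refitting changes the filters too. The negative-binomial likelihood discounts errors at high rates, whereas Poisson fitting treats large burst counts as precise evidence. The Poisson fit could settle on different coupling and adaptation that leave it less excitable. Would held-out prediction expose that? Not necessarily, since it supplies the real history at every step, while free running feeds back the model's own output. Unlucky simulation is a smaller worry with twenty seeds.

My reading is that the result would show that the negative-binomial fit captures bursting better, without showing that extra noise starts bursts. I am confident that the added variance acts mainly once activity is elevated, and moderately confident that it destabilises bursts and helps end them, allowing a more excitable fitted network. Before writing that mechanism into the thesis, freeze the negative-binomial parameters, substitute Poisson sampling, and compare onset rates and durations. Bursts that still start but last longer would support it.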